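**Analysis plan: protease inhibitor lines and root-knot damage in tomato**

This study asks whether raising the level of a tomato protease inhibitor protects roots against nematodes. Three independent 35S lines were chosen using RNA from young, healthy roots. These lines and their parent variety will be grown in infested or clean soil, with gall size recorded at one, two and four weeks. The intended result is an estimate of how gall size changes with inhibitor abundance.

The selection values come from roots that never met a nematode, whereas galls develop in tissue that infection has remodelled. Findings on 35S activity in such roots are mixed. Even in Pseudomonas-infiltrated leaves, output can be reduced, maintained or raised within about a day, and the variation between laboratories is unexplained. We will therefore determine abundance in our own infected material.

**Sampling.** After an untreated baseline, we will collect the measured galls and matching mock root segments from every genotype on each scoring date. Ungalled segments will be analysed separately.

**Assays.** Transcript and protein measurements will capture native plus transgenic inhibitor. Normalisation will use references demonstrated to be stable in galls, excluding 35S reporters.

**Calculations.** The primary expression measure will be the transgenic gall level divided by the parental gall level on the same date, because native induction could remove the transcript surplus. Retention will be the transgenic gall level divided by that line's mock level.

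**Interpretation.** Only tissues and dates with a confirmed surplus will count as overexpressing. Without extra protein, unchanged galling will be reported as inconclusive.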